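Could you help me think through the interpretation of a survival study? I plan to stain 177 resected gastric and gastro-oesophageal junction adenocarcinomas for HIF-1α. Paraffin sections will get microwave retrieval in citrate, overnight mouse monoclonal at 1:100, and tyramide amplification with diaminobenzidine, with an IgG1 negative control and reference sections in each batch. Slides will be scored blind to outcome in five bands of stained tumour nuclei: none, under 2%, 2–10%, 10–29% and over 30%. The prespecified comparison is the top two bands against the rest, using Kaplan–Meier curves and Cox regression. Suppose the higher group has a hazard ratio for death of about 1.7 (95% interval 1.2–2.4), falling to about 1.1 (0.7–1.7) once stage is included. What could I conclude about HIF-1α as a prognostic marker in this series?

The natural reading is that high HIF-1α marks poorer survival, largely because it accompanies more advanced disease. The higher group has roughly a 70% greater hazard of death, but little of that excess remains among patients of the same stage.

Estimating stained nuclei by eye is subjective, so could the scoring have produced this pattern? To create a false association, the errors would have to track outcome, and your slides are read blind. Disagreements also matter only when they cross the prespecified 10% boundary, since confusing neighbouring bands on either side leaves the grouping unchanged. Some borderline tumours will be misplaced, but that tends to weaken both hazard ratios modestly and would not explain the fall when stage is added to the same scores.

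The natural reading therefore holds. You could conclude that HIF-1α staining in at least 10% of nuclei is associated with shorter survival in this series, but has no demonstrated prognostic value independent of stage. Report both estimates, noting that the adjusted interval of 0.7–1.7 still leaves room for a moderate independent effect.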